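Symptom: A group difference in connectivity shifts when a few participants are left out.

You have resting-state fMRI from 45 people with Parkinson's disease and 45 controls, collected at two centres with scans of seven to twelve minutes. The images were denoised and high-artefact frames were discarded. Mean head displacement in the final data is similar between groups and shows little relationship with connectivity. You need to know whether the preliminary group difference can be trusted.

Displacement averaged over retained frames does not tell you how many frames were thrown away. Participants with ordinary averages may thus contribute noisy or biased estimates from heavily scrubbed scans.

Diagnosis: Set the group comparison aside. For each centre, calculate across-participant correlations between every connection and the scrubbed-frame count, then the proportion retained, then mean displacement. Build a matching null for each by permuting participants' values. Sum the lower of the two normalised histograms across bins. Treat an overlap of 95% or less on any measure as a failure, even if displacement passes.

Remedy: Review the denoising first. Remove unusable images and extreme cases, such as retention below the first quartile minus three interquartile ranges. Use proportions for this because scan durations differ. Retest all three measures. If needed, drop the lowest-retention participants one by one until all pass, but prefer different denoising to losing many people.

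Reporting: Give the overlaps before and after, and disclose the preliminary comparison. The cutoff is a rule of thumb, and meeting it does not clear every connection.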